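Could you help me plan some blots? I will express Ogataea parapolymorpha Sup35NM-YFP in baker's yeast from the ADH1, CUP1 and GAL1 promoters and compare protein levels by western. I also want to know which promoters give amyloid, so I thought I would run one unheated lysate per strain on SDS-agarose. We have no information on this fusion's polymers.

A blank lane could make you dismiss a promoter that does give amyloid. Tagged Ogataea methanolica Sup35 polymers made in baker's yeast partly survive boiling, and the N-domain ones enter agarose only afterward. Yours may or may not do likewise. Halve each lysate in SDS loading buffer, giving one half 7 minutes at room temperature and the other 7 minutes of boiling, which erases some polymers. Accept a smear in either lane, without demanding collapse, if cellular assemblies also bind thioflavin T and resist hexanediol. Load six sample lanes, plus a heat-sensitive amyloid control pair.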